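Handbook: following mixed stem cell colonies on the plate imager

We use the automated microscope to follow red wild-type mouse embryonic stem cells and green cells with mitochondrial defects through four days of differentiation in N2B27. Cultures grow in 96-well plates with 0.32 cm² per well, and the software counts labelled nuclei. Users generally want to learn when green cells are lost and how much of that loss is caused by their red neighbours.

1. **Seed sparsely, starting at 3,200 cells of each colour per well.** This gives 20,000 total cells/cm². A full field seems to promise more competitive encounters, but it tends to spare defective cells. Their death requires L-proline from the medium, which turns off the ATF4 stress response they depend on. Crowded wells probably consume that supply.

2. **Bracket the density with totals of 3,200 and 12,800 cells.** Laboratories do not all see the same trend, and it is documented for only one genotype, so establish it for yours. Very thin cultures may also grow badly. Give single-colour controls the same totals so that density cannot explain a difference.

3. **Exchange a fixed volume of medium every day, even during a time-lapse.** Keep proline near 0.2 mM. Avoid loading extra to skip feeds, because an additional 0.5 mM kills cells without any competitor present.

4. **Score days three and four.** Earlier frames mostly precede competition. Divide whole-well green counts by green cells seeded to obtain expansion. Elimination equals 1 − (green expansion in mixed wells / green expansion in green-only wells).

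5. **Adopt the density with the greatest elimination and healthy controls.** When little happens, reduce cell numbers before deciding that the line resists competition.

6. **Stain spare wells for ATF4 on day three.** Green cells should stain strongly alone and weakly among red cells, showing that their protection has been lost.

7. **Confirm that the loss can be prevented.** Proline-free medium from day one to day three should preserve ATF4 and green cells without stopping differentiation, whereas half-strength proline should permit elimination. Halofuginone at 20 nM should protect by triggering the starvation response, though 10 nM or less may fail.

8. **Test the explanation if dense wells are protected.** Assay their spent medium for proline and see whether replacing it revives elimination. Depletion is unproven, and defective cells could also support each other.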